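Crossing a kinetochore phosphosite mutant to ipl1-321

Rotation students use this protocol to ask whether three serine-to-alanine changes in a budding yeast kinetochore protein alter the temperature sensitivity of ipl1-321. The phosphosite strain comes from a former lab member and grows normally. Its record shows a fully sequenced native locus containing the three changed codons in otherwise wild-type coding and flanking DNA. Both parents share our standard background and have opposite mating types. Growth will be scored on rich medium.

Before crossing an inherited allele, read its record for added sequence. An epitope tag can reverse a genetic interaction, and a tagged wild type cannot exclude an effect that needs both tag and mutation. The evidence comes from one allele, net1-6cdk, and is partly unpublished, but it justifies rebuilding a tagged mutant without its tag. Here the locus contains only the three intended changes. Use the stock as it is.

1. Streak both parents at 23°C and pick single colonies. Keeping ipl1-321 cool avoids selecting for suppressors or accumulating aneuploid cells.
2. Mate the parents, isolate a diploid, sporulate it and dissect tetrads. Germinate at 23°C to give sick double mutants their best chance of forming colonies.
3. Genotype both loci by PCR or sequencing. The phosphosite allele has no marker, and suppression could conceal the temperature sensitivity normally used to follow ipl1-321.
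4. Save several doubles from different tetrads, together with single-mutant and wild-type siblings. Agreement among independent spores makes an unlinked modifier an unlikely explanation.
5. Find the temperature at which the ipl1-321 siblings stop growing. This confirms their phenotype and sets the range for your incubators.
6. Spot tenfold dilutions from cultures of equal density, placing all genotypes on each plate. Incubate below and above that limit, because cooler plates reveal enhancement and warmer plates reveal suppression.
7. Photograph the plates after two to three days and compare strains within each plate, where medium and temperature are shared.

Report a consistent difference as an interaction between the substitutions and ipl1-321. Growth alone does not identify the mechanism, so examine chromosome segregation directly before making claims about it.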